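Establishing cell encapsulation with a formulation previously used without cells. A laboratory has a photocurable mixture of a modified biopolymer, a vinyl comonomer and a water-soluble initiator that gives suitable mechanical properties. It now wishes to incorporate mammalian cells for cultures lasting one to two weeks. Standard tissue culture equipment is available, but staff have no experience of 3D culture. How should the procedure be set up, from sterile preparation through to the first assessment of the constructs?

First establish that cells tolerate the formulation, since vinyl comonomers are often toxic and can remain largely unreacted after a short cure. Dimethylacrylamide is much less toxic cold, probably through slower uptake, so wash it out before warming. Other monomers and cell types may respond differently.

1. Expose cells to each component and the mixture for the expected handling time, with and without light, at 4°C and 37°C, including medium-only controls. Assess viability after 24 hours. Reduce a toxic comonomer or substitute a macromer such as PEG diacrylate.
2. Dissolve the components in PBS, adjust to pH 7.4 and filter at 0.22 µm, protected from light. If too viscous, prepare aseptically from sterile components.
3. Establish the shortest adequate cure, at 4°C if cold protects your cells. Typical starting conditions are 0.05 to 0.1% LAP at 405 nm and 5 to 10 mW/cm² for 30 to 120 seconds. Irgacure 2959 requires 365 nm and usually several minutes. Cold slows curing, so confirm that gels hold at 37°C.
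4. Resuspend a pellet of cells, over 90% viable, in precursor at 1 to 5 million per mL. For cold curing, precool it as far as pipetting allows. Cast discs no thicker than 1 mm in sterile silicone moulds and cure immediately.
5. Wash cold-cured gels twice for ten minutes in ample 4°C medium, then warm in fresh medium. Otherwise, wash three times in warm medium. Replace it after an hour and feed every two days.
6. Stain three constructs with calcein AM and ethidium homodimer at 24 hours, aiming for at least 80% viability throughout. Repeat on days 7 and 14, alongside resazurin with cell-free blanks.

Recheck the modulus after overnight swelling at 37°C, because cells and gentler curing can both lower it. Chilling before curing can stiffen GelMA, so keep chilling time consistent.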